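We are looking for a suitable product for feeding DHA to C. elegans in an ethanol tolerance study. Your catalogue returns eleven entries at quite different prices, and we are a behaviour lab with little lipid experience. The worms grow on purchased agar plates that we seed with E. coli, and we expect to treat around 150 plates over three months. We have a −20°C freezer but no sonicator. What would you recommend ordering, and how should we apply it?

I'd order 100 mg of DHA methyl ester, ideally at least 98% pure, in small vials. Added at seeding, free fatty acids can fail where methyl esters work, probably through poorer uptake, though this is less certain for DHA. Skip oils and analytical standards.

- Store vials dark at −20°C. Freshly dissolve 34 mg/mL (100 mM) in DMSO, since ethanol could confound your study. No sonication is needed.
- Mix 5 µL per 10 mL plate into the bacteria just before seeding (50 µM, about 26 mg overall). Give controls matching DMSO.
- Keep dark and raise worms from eggs. Prepare plates fresh because DHA oxidises.

Improved movement in fat-3 mutants is a handy check of uptake. If it fails, try 100 µM. The sodium salt avoids solvent (100 µL of 3.5 mg/mL in water per plate), but may share the cheaper free acid's weakness.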